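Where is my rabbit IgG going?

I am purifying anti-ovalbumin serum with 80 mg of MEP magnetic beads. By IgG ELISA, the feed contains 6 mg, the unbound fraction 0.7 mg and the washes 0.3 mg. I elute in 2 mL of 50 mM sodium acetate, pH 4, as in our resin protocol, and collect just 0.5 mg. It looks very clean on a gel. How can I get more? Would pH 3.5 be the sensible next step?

Best answer: A clean but meager eluate often results when a buffer meant for a column is used on a thick bead suspension. MEP releases protein by charge repulsion at low pH, yet dilute acetate can leave most antibody bound in a batch tube. Your beads captured 5 mg and released a tenth of it.

Going to pH 3.5 in equally weak buffer is unlikely to help much. Raise the acetate strength and thin the suspension first. Stronger acetate buffers better, and its salt may also weaken binding, though their separate contributions are unclear.

1. Bind and wash in 50 mM Tris-HCl, pH 8, without added salt. Skip water rinses, which may strip antibody.
2. Prepare 0.5 M total acetate from roughly 0.08 M sodium acetate and 0.42 M acetic acid, then adjust to pH 4.
3. Resuspend your beads completely in 4 mL, giving 20 mg/mL. Mix for ten minutes, apply the magnet and collect the liquid. Expect around three quarters of the bound antibody, at lower purity.
4. Compare 0.05–1 M acetate on aliquots at your working bead concentration and loading. Keep the weakest buffer that meets your yield target. At 1 M, elution may add no purification, and eluates may precipitate after freezing and thawing.
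5. Before reducing the volume, estimate the released fraction as f = 1/(1 + Kc), where c is the bead concentration in mg/mL. Start with K = 0.017 mL/mg for 0.5 M acetate, then fit your own for each buffer. Your present 40 mg/mL predicts about 60%.
6. Elute again if you can accept the dilution. Two rounds may recover around nine tenths.
7. Calculate release as eluted IgG divided by (feed − unbound − wash IgG). Stay with the ELISA and check albumin by SDS-PAGE, because total protein increasingly overstates recovery as acetate rises.

These expectations rest on limited evidence, and labs do not all see the same behavior, so let your aliquots decide.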